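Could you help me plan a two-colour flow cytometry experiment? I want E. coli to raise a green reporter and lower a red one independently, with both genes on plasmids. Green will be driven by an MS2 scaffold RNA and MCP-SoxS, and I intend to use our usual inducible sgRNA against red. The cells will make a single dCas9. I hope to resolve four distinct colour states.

Rebuild the red guide with the green guide's MS2 scaffold, targeting it downstream of red's promoter. It will still repress there, despite recruiting SoxS. Inducing a plain sgRNA strongly reduces scaffold-driven activation even without a target, so green would fall along with red. Matching the scaffolds removes this interference.

Findings differ across labs, so measure activated green with the red guide induced and uninduced, both with and without its binding site. Use the matched pair if green stays high throughout and red falls far enough to separate your populations.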